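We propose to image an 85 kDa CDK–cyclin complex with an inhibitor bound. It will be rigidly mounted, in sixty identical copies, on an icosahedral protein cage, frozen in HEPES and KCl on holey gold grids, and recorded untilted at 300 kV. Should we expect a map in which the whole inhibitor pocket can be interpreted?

Review: Most readers will fear that the kinase is too small to align, but alignment will use the whole multi-megadalton assembly.

The plan also relies on particles in a thin film to supply every viewing direction. When one face dominates, probably by sticking to the air–water interface, the map smears along that direction. Free CDK–cyclin complexes can suffer badly, and may need about 200 µM of a lysine-rich peptide before freezing.

For that damage to occur, however, one resting position must mean one view of the kinase. Here it means sixty, related by icosahedral symmetry. Even if every cage settled identically, its copies would be seen from well-spread directions.

I would therefore expect comparable detail in all directions, with the resolution set by the usual limits of data quality and particle number. Freeze in the stated buffer without peptide, choose grids for good ice, collect untilted and refine with icosahedral symmetry.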